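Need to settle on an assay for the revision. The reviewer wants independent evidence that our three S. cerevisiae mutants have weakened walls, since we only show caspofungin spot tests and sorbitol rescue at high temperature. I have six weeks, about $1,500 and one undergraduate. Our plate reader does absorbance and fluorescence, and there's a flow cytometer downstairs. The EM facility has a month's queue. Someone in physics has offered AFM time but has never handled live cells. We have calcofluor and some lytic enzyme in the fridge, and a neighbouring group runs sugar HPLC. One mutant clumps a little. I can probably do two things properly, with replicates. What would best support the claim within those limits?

I'd do a Zymolyase lysis time course on the plate reader and measure intracellular glycerol. One tests the wall's resistance to digestion. The other checks for excess turgor from trapped glycerol, which can produce both your phenotypes without a weak wall. Both fit your budget.

For digestion, harvest at an OD600 of about 0.6, wash, and resuspend to equal density in 10 mM Tris, pH 7.5. Buy fresh Zymolyase 20T and use one lot throughout. Pilot roughly 5 to 100 µg/ml to find a dose that halves the parent's OD in one to two hours. Read every five minutes at 30°C with shaking, include no-enzyme wells, and compare times to half the starting OD.

For glycerol, filter log-phase cells grown without sorbitol, skip the water wash, extract by boiling and use an enzymatic kit. Normalize to dry weight, with fps1Δ as a positive control.

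Run four independent cultures per strain, with the parent, a known wall mutant such as gas1Δ and, ideally, complemented strains. Allow one week for pilots and three for data, leaving two spare.

Clumps distort OD, so try 10 mM EDTA in an osmotically supported wash for every strain. If they persist, score that mutant and the parent by microscopy, counting 300 cells per sample blind. I'd avoid sonicating fragile cells.

Fast digestion with normal glycerol supports your claim. Slow digestion with high glycerol suggests turgor, so write "cell wall stress" until you've tested whether deleting both GPD1 and GPD2 suppresses the phenotypes. Compensatory thickening can also make a true wall mutant resistant. If digestion is slow and glycerol normal, try sugar HPLC with your neighbours, which can show altered composition, though not strength.

Osmotic shock is an optional extra, since weak walls and high turgor both cause bursting. Grow cells in YPD with 1 M sorbitol, at 25°C and after three hours at 37°C. Dilute into water or 1 M sorbitol, stain with about 5 µg/ml propidium iodide for 15 minutes, and count at least 10,000 cells by flow, setting gates with heat-killed cells.

Calcofluor spots are cheap but too similar to your existing evidence, and EM and first-time live-cell AFM are too risky in six weeks.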